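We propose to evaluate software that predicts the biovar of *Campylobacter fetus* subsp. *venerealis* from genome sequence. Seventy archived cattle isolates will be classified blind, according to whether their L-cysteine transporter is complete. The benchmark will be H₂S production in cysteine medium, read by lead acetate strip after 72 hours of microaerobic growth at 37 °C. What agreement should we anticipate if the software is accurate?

The proposal compares a prediction of capacity with a snapshot of performance. Such snapshots undercount, because capable cases that are still getting under way register as blanks. Enzyme delivery to mouse brain offers an example: neurons unstained a day after injection are positive a day later, possibly owing to slow transport.

Here the blanks will be slow H₂S producers with intact transporters. Expect lopsided disagreement, with the software saying intermedius and the strip saying venerealis, and the software taking the blame for the benchmark's error.

A 72-hour negative cannot serve as proof of biovar venerealis. The evidence is thin, but allow for about a fifth of intermedius isolates being missed. I recommend adding a five-day reading, with sealed containers and an uninoculated control, which should remove most of the discrepancies. A few may remain, so check all persistent negatives by L-cysteine transporter PCR. Accept 310 bp as venerealis and 714 bp as intermedius, and report any conflicting strip result alongside.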